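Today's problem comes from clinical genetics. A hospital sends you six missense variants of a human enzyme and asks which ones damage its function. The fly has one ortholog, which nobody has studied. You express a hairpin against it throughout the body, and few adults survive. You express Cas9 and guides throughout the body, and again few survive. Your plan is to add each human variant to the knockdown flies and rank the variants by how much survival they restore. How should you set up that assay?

Make a germline null before you rank any variant. Flies die for many reasons, so RNAi and somatic CRISPR can agree through unrelated artifacts, and then even a healthy human enzyme could look defective. Combine two independent, sequenced null alleles and count survivors against siblings at your assay temperature. If the nulls die, build your rescue assay on them. If they thrive, put each reagent into null and wild-type flies. Protection of the nulls points to genetic compensation. Death with no functional target left means that reagent produces an artifact.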